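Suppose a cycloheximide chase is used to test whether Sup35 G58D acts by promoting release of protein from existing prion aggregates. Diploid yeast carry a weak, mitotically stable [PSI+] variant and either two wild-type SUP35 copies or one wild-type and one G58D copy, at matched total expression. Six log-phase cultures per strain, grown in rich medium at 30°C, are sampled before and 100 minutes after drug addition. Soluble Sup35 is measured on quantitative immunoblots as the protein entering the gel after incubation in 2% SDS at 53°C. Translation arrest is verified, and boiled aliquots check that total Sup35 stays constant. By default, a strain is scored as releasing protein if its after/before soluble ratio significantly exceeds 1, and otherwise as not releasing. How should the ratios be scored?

The plan covers several obvious concerns. Verified arrest excludes new synthesis, constant total Sup35 excludes appreciable degradation, and matched expression removes a dosage explanation. Six cultures per strain provide reasonable replication.

The threshold of 1, however, assumes that soluble Sup35 would stay constant without release. Cycloheximide cuts off the supply of soluble protein, but existing aggregates can go on capturing it. A weak variant has an appreciable soluble pool, and its mitotic stability implies conversion that keeps pace with growth. Since 100 minutes is about one generation in these conditions, substantial depletion is expected. Without release, the ratio should therefore fall below 1. A G58D ratio of 0.9 against a wild-type ratio of 0.4, for example, could conceal considerable release, yet both strains would be scored as not releasing.

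Comparing strains recovers that difference but does not identify its cause, because G58D might simply slow capture. The strains may also start with different soluble fractions, which changes the ratio produced by a given transfer of protein. Only an actual rise requires that protein has left the SDS-resistant pool.

The SDS treatment matters here too. At 53°C it may dissolve fragile aggregates, and G58D could make these more fragile. A constant extracted share would not create a rise, but aggregates becoming more labile during the chase could mimic release in the cell.

I would replace the default scoring with a direct comparison of per-culture log ratios between strains, reporting the soluble fractions of total Sup35 alongside. A G58D ratio significantly above both wild type and 1 supports enhanced net release, provided the rise also appears in aliquots treated with SDS at room temperature. A ratio above wild type but not above 1 indicates more release or slower capture, without distinguishing them. No strain should be scored as not releasing merely because its ratio fails to exceed 1.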